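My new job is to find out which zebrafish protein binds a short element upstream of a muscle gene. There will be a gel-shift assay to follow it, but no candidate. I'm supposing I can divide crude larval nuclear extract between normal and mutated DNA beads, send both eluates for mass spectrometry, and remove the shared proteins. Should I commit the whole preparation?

Not yet. Background could swamp the factor, and a trace on the mutated beads would make me delete it. Passing each supernatant to fresh beads of the other kind leaves less factor to reach the control. With spectral-count ranking, that works for a prefractionated fly factor, though my crude fish extract might gain nothing.

I'll try an aliquot, match bead volumes across rounds, and compare all four eluates by gel shift and silver stain. If round two reduces background or control activity and keeps most activity on normal DNA, I'll cross the rest. Otherwise, I'll stop at one pass.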